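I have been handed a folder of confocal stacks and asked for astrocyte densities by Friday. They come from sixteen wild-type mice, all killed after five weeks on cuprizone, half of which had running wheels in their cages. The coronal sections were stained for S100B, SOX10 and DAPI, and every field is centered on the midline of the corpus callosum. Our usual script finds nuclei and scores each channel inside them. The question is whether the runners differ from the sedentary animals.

Before I run anything, will S100B show me the cells I am supposed to count? It can fail in the lateral corpus callosum, where a third or so of GFAP-positive astrocytes may lack it. There, a shift between subpopulations could pass for a change in number, and I would want GFAP and a coverage co-stain in each group.

These fields, though, are all at the midline, and both groups are demyelinating. In that place and condition, nearly all GFAP-positive cells also express S100B. I have no reason to restain, and a marker that fills the nucleus suits the script.

So I will go ahead as usual. I will segment the DAPI nuclei in three dimensions, keep those positive for S100B, and drop any positive for SOX10, since some oligodendroglia carry S100B too. With the housing labels hidden, I will check a few stacks from each group by hand. Then I will divide counts by imaged volume, calculate one value per mouse, and compare runners with sedentary animals. The axis will read "S100B-positive, SOX10-negative astrocytes per cubic millimeter."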